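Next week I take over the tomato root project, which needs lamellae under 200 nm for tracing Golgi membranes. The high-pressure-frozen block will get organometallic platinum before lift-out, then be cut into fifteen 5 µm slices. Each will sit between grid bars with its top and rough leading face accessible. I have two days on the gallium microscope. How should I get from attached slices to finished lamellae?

Platinum on a rough face leaves voids, so my instinct is to polish and then coat. But polishing is itself milling, with an entry surface of its own. Wherever a beam goes in through unshielded, irregular material, it probably draws that pattern down the cut, and the next layer reproduces it.

For me the entry surface is the top of each slice. It was inside the block when the platinum went on, so it has none. Even a very gentle polish could leave me with a grooved face, a broken coating and thick and thin stripes across the membranes I need to follow.

So I need to cover the tops first, polish second and coat the faces third. Once everything is firmly attached, I'll deposit for about 20 seconds with the grid facing the injector. Then I'll face it to the beam and run a cleaning cross-section at 30 kV and 1 nA, about 4 µm deep. The faces get about 60 seconds at 10° before stepwise thinning.

Reports from elsewhere are mixed, so one slice goes through as a trial. If its polished face shows grooves, I'll check whether the cap survived before touching the current.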